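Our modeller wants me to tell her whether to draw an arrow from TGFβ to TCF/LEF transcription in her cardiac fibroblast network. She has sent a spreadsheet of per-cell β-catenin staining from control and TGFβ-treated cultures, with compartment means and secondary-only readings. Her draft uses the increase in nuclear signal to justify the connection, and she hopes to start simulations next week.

That arrow claims transcription, yet TGFβ can fill fibroblasts with β-catenin, even nuclear and "active" protein, while Wnt targets stay uninduced. Every simulation would inherit the mistake.

I'll subtract the backgrounds, divide nuclear by cytoplasmic mean cell by cell, and compare paired experiment summaries. A real activator, like APC knockdown, should push that ratio up. If ours stays level or slips, the brighter nuclei don't justify her arrow. Since the picture across labs is mixed, I'll request AXIN2 measurements and a positive control in these cardiac cells before she commits.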